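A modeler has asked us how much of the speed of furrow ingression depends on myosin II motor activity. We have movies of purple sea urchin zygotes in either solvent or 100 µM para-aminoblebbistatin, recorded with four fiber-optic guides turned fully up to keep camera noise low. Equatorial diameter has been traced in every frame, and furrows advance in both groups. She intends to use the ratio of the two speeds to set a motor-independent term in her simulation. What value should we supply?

A movie records the embryo's behavior under the light used to film it, and intense white light can lift a para-aminoblebbistatin block within 5–7 minutes. This happens without washout, although the drug is described as photostable.

Let D be equatorial diameter, and define ingression speed as v = −(1/2) dD/dt. The modeler needs R = v(blocked)/v(control).

Suppose, as a simplification, that a treated embryo spends a fraction f of the measured interval released. Its average speed is then:

v(observed) = (1 − f) × v(blocked) + f × v(released).

Dividing by the control speed gives:

R(observed) = R + f × [v(released) − v(blocked)]/v(control).

Released embryos constrict faster than blocked ones, so the second term inflates the estimate. Recovery is prompt, probably because ring components are already gathered at the equator, and f may approach one during visible furrowing. The ratio would then mostly describe working myosin. Since f is unknown, these movies cannot supply R. We need measurements in which f is zero.

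1. Vortex the drug into calcium-free seawater at 100 µM, and add embryos about an hour before cleavage at 10–15°C.
2. Cover the culture with foil, and follow development in solvent-treated siblings.
3. At intervals spanning cleavage and the following half hour, withdraw 200–300 µL, photograph it quickly in dim transmitted light, and discard it.
4. Fit mean diameter against time over the period of shape change, and multiply the slope by −1/2. Measure controls in the same way at the same temperature, then take the ratio.
5. Put a spare treated sample under the original lamps, monitor its temperature, and compare it with covered siblings kept equally warm.

The last step matters because the evidence for release is qualitative, and heating may contribute alongside the presumed drug inactivation. Give the modeler the ratio from the covered culture as an upper bound, since even an intact block may leave some motor activity.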